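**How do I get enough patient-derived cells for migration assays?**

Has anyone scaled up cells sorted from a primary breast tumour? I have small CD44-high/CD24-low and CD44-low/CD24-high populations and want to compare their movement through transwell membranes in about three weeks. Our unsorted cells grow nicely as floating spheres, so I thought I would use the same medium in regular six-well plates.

**Best answer:** Once cells attach, sphere medium may cost you both populations. Transformed mammary stem-like cells can start making epithelial CD24-high cells inside a fortnight, and the non-stem ones die off.

My first choice would be adherent culture in DMEM:F12 plus 10% serum, insulin, hydrocortisone and EGF, which can keep both types stable for a month or so. Labs get conflicting results, though, and primary cells may differ. Try both populations in both media for 14 days, and scale up only where they stay alive with their original markers and appearance.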